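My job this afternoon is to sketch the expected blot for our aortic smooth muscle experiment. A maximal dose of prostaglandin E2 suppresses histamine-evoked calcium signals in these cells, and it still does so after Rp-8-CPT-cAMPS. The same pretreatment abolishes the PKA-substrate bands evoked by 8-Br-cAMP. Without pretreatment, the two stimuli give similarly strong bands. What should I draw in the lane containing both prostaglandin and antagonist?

I will draw bands weaker than with prostaglandin alone, but above basal. The intact calcium response tempts me to leave them unchanged, yet that response may need only one small, saturated PKA pool. The blot adds up many pools, which need not share that reserve. The analog lane shows that the antagonist gets in, although receptor-generated cAMP can still compete with it. Evidence for this pattern comes from one cell type, so I will measure the loss myself as 1 − (rise over basal with antagonist)/(rise over basal without it).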